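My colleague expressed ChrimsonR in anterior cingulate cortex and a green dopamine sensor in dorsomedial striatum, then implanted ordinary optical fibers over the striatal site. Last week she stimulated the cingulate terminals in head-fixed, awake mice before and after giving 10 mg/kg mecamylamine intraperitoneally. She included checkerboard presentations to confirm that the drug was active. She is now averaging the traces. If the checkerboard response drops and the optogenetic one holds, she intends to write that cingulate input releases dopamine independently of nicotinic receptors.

**Review:** That outcome would not justify her conclusion. Injected mecamylamine can remove much of a visual response while barely touching an optogenetic one that is sensitive to the same drug given locally. Artificial drive may overwhelm a partial block, though that explanation is untested. Her checkerboards therefore cannot validate the dose for terminal stimulation. Peripheral effects leave little room to raise it, and she cannot count on gentler stimulation either.

The essential change is to deliver the drug at the recording site.

1. Add infusion access or prepare new mice with optofluid cannulas, which pair the fiber with a drug channel.
2. Dissolve mecamylamine in sterile saline at 2 µg/µL on the day, filter it, and load a pump-mounted 10 µL gas-tight syringe.
3. Take a baseline of about 7.5 minutes with stimuli 30 seconds apart. Begin with 625 nm light at 5.5 mW, using single 10 ms pulses and 20 Hz trains of three and ten.
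4. Run the pump at 0.06 µL/min for about 10 minutes, delivering 1.2 µg, and repeat the recording.
5. Put the same animals through an identical saline session on a different day, counterbalancing the order.
6. Find the peak in the two seconds following stimulation. Any z-scoring should use a single mean and standard deviation across the before and after recordings.
7. For each pulse number, compute 100 × post-infusion peak / baseline peak and compare drug with saline within mice. Saline accounts for rundown and fluid effects.

She can expect to lose a bit more than half. What persists might reflect incomplete block, muscarinic signaling, or cortical collaterals reaching the midbrain.

At roughly 10 mM, the infusate could also inhibit NMDA receptors, so she should test whether evoked acetylcholine or cholinergic interneuron calcium signals are preserved. These settings have a narrow evidence base and deserve a pilot in her hands.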